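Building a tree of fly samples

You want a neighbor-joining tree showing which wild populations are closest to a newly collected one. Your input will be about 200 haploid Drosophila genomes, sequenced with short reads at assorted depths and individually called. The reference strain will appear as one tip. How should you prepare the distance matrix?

Avoid deleting every alignment column with a missing call. Those columns are disproportionately variable, so deletion discards most variation and makes the reference everyone's closest relative.

After masking each genome for quality, divide pairwise differences by positions called in both, invariant positions included. Plot within-population and reference distances against depth, with and without column deletion. Reject deletion if distances shrink, even if the trend flattens. Shallow genomes also lean toward the reference, so where unfiltered distances rise with depth, select genomes beyond the bend, replot, and build the tree from those.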